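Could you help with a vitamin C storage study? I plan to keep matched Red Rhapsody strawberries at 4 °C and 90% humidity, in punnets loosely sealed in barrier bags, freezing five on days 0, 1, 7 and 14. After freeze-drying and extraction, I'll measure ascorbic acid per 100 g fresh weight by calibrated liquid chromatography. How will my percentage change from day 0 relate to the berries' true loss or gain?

Your percentage change should closely track the berries' true loss or gain of ascorbic acid, probably to within a few percentage points apart from ordinary sampling variation.

A result expressed per fresh weight does rise when fruit loses water, so it is worth estimating how much yours will lose. At 4 °C, with 90% humidity outside and a barrier bag around the punnet, the air next to the berries will be nearly saturated, even with a loose seal. As a rough estimate, they will lose 1 to 3% of their weight by day 14, and a negligible amount by day 1. With a 2% weight loss, an unchanged amount of vitamin C would read as a 2% gain, and a true 20% loss would read as about 18%. Individual strawberries commonly differ by 10% or more, so that shift is smaller than the uncertainty in a mean of five.

Freeze-drying does not distort the comparison, because you convert back to fresh weight using each sample's weights before and after drying. Any consistent proportional loss during extraction also cancels when you divide by the day 0 value.

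Calculate the change as 100 × (stored mean − day 0 mean) / day 0 mean, and report it with its confidence interval. A clear rise or fall can be read as a real change in the fruit's ascorbic acid.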